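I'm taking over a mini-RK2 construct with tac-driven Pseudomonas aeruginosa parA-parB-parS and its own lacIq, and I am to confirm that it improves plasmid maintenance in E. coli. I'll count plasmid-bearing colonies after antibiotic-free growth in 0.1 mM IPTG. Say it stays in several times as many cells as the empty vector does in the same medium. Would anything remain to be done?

Most people would just compare the two retention curves, and that is right here. I'd reach for flanking lac operators and backbone lacIq if a type IA cassette appeared inactive, remembering that operator-flanked RA3 on mini-RK2 needs lacIq to show its effect in E. coli. But this construct would already be beating its control, and 0.1 mM IPTG is within the range that helps this inducible cassette. I'll keep the plasmid and the medium as they are, plot both curves, and report that it works.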